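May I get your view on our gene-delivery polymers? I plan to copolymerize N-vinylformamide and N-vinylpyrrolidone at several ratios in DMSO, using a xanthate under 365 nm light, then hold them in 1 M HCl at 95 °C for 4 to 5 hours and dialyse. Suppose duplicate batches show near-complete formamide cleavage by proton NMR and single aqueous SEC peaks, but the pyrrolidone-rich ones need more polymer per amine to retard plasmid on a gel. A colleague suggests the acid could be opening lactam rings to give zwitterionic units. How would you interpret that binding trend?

If my reading of this trend turned out wrong, I'd look first at what the controls miss. Loss of the formyl signal says nothing about the lactams, and a single SEC peak would survive ring opening because the backbone stays intact.

So how much opening is likely? Five-membered N-alkyl lactams are much harder to hydrolyse than formamides, and the backbone hinders them further. Nearby ammonium groups also discourage protonation. Extensive opening generally needs harsher or much longer treatment, so after 4 to 5 hours in 1 M acid I'd expect a few percent at most, as a rough estimate. Each opened ring adds an amine along with its carboxylate, leaving net charge approximately unchanged. Explaining a clear binding trend would take carboxylates in numbers comparable to the vinylamines, which seems unlikely except in extremely amine-poor polymers.

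I could also be misled by miscounting amines, since the monomers needn't incorporate at the feed ratio and the products carry chloride and water. That matters if the dosing uses feed composition, but the measured NMR composition and salt-corrected mass largely deal with it.

I'd interpret the trend as charge dilution. Neutral pyrrolidone units separate the amines, weakening cooperative binding and counterion release, and their hydrated bulk hinders close contact with DNA. More amine is then needed to retard the plasmid. Lactam opening is an unlikely explanation, and a carbon-13 spectrum showing no substantial new carboxyl signal would answer your colleague directly.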